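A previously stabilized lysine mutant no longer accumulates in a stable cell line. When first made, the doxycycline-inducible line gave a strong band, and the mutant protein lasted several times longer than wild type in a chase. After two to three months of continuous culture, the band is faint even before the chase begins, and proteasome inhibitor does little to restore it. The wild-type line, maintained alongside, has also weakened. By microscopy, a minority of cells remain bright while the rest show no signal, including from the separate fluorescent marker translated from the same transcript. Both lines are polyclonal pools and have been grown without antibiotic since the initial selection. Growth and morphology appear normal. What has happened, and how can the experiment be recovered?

The transgene has most likely been silenced, possibly with poorly expressing cells also overtaking the unselected pools. Loss of the separate marker, decline in both lines and little rescue by proteasome inhibitor all point to lost expression, so your original stabilization result probably stands.

- Thaw the earliest vials of both lines, which is the fastest recovery. Restore selection for about a week, covering the transactivator too if it is separate, and bank plenty.
- If there are no early stocks, induce for 24 hours, sort marker-positive cells using the same gate for both lines, and expand without doxycycline. Antibiotic alone may fail because the resistance gene can stay active while the inducible promoter is silent.
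- If expression fades again, rederive the lines, ideally at a defined site using Flp-In T-REx or AAVS1 targeting.

Meanwhile, compare old and early cells by flow after 24 hours of fresh doxycycline at 1 µg/mL, which also excludes a degraded stock. Recovery with overnight sodium butyrate at 1 to 2 mM supports silencing, although no response does not exclude it. Keep butyrate out of actual chases.

From then on, maintain selection, return to frozen stocks every four to six weeks, and check the percentage of positive cells before each experiment. Repeat the chase with passage-matched lines, normalizing each to its own time zero.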